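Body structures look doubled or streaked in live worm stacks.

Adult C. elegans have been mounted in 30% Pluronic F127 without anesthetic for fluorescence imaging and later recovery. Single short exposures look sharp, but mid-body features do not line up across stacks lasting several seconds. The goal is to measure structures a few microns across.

Remount with 30 µm polystyrene beads in the cold gel, pressing until the coverslip rests on one layer of them. This flattens adults 60–80 µm wide to half their diameter or somewhat less, creating the friction that gel alone lacks. Expect five-second movement to be 1–2 µm, against roughly 120 µm without compression. A gentler 40 µm gap still permits about 25 µm. Keep sessions within ten minutes, which adults generally tolerate well. Because success varies among laboratories, track a landmark in several animals and compare recovered worms with unmounted controls.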